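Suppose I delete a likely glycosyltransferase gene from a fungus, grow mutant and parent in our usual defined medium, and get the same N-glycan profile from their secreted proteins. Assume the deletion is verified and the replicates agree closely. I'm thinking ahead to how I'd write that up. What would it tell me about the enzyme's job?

A profile records only what the fungus made in that medium, so my match would be inconclusive. *A. fumigatus* AfS35 displays Och1-dependent glycans in Sabouraud broth but not minimal medium, and my gene might behave similarly. I'd compare both strains in rich and defined media, with equal protein and broth blanks, seeking parental peaks lost on deletion and regained on complementation. A constitutively expressed copy would test what the enzyme can do at high expression, though not at native levels. If nothing differed anywhere, I'd try other media next.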